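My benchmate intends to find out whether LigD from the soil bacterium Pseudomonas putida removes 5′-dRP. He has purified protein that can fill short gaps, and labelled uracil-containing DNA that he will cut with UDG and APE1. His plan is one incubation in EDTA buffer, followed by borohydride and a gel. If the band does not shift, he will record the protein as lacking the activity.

That conclusion would be premature. B. subtilis LigD has a cofactor-independent lyase, yet shows no release on a UDG/APE1 gap unless it can fill it. This is known for one sequence and is not established for other LigDs, so he should check his own.

He should replace EDTA with Mn²⁺ and run reactions with and without the templated dNTP, starting at 10 µM and adjusting. He should count sealed products too, against a no-enzyme lane. If nucleotide gives much more release, the nucleotide-free assay under-reports his protein, and he should keep the dNTP in.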